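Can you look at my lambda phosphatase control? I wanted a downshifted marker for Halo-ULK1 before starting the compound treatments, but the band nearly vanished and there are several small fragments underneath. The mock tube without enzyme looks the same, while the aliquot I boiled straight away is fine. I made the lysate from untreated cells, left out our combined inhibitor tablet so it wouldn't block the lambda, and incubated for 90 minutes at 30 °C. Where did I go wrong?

Leaving out the combined tablet removed your protease inhibitors too, so lysate proteases had 90 minutes to digest ULK1. The matching mock clears the lambda, and the intact boiled aliquot shows that the protein started out fine.

Make fresh lysate on ice with an EDTA-free, protease-only cocktail plus 1 mM fresh PMSF. Leave out vanadate, fluoride and chelators, which inhibit lambda. Treat 20 to 50 µg protein in 50 µl of the supplied buffer with 1 mM MnCl2 and about 400 units of enzyme at 30 °C. Stop aliquots in hot sample buffer at 10, 20 and 30 minutes, and use the shortest time giving a complete shift. Keep both controls, and add a tube with lambda plus phosphatase inhibitors.

If it still fragments, immunoprecipitate Halo-ULK1 cold with full inhibitors, wash into lambda buffer and treat it on the beads. Use an antibody or nanobody, because covalent Halo resin won't release the intact fusion on boiling.

The shift may be small on a protein this large, so run a 6% gel well down, or try Phos-tag if the bands don't separate. Once it works, freeze boiled single-use aliquots as markers for your compound experiments.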